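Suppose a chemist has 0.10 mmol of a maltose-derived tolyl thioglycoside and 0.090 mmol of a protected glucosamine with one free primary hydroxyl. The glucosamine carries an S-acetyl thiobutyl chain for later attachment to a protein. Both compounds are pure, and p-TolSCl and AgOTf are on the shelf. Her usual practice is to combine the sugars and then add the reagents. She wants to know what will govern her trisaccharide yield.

Start from the fact that activation requires an electrophile that seeks sulfur. Her mixture offers two sulfur sites, the donor's and the chain's thioester. Any reaction at the second both wastes promoter and damages acceptor. Thus product cannot exceed starting acceptor minus damaged acceptor, and premixing can leave almost none. The same reasoning covers NIS/TfOH.

Damage requires promoter to be present alongside acceptor. With one-to-one activation, p-TolSCl remaining equals p-TolSCl added minus donor activated. Making that remainder zero requires equal amounts and complete activation before the acceptor enters.

She should therefore dry the donor alone over sieves in 1.0 mL of dichloromethane, cool to −78 °C, and add 0.30 mmol of AgOTf. After five minutes she adds 0.10 mmol of p-TolSCl. When TLC confirms donor consumption, she slowly adds the acceptor, warms to −20 °C over an hour, and quenches the completed reaction with diisopropylethylamine. Yields around 70% are then possible.

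This argument assumes that the activated donor survives, and the competing attack has not been directly demonstrated. A small pilot, checked by mass and NMR, tests it for her pair.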